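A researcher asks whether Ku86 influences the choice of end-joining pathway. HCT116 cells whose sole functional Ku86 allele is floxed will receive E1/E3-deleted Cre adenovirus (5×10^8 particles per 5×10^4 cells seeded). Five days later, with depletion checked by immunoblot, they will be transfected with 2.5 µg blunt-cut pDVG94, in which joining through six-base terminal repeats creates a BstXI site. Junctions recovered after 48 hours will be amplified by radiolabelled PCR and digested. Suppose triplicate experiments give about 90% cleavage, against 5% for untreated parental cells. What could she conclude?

Your plasmid first enters cells that differ from the controls in having seen adenovirus as well as having lost Ku86. That deserves thought, because the dose is 10,000 particles per seeded cell and the vector retains E4, whose products can interfere with end joining. However, E4 is expressed only weakly without E1A, and viral degradation of ligase IV relies on E1B-55K, which is also missing. To mimic your result, the residual activity would have to disable classical joining almost completely five to seven days after infection. A small contribution is plausible, but a shift from 5% to 90% is not likely. Floxed cells given an empty vector would confirm this and also control for starting with one allele.

Once inside, the DNA can be joined directly, joined through the repeats, degraded or left linear. Only joined molecules retaining both primer sites reach your final number. The 90% is therefore a share of surviving junctions, and it could rise because direct joining collapses even if microhomology joining gets no faster. That limits the claim about mechanism, although the change in product mixture remains real.

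During recovery and PCR, the two main products differ by only a few bases, so neither should be favoured enough to matter. Heteroduplexes and incomplete BstXI digestion would reduce cleavage, as would junctions from cells that escaped Cre or from uncut plasmid. These would tend to make your 90% an underestimate, and could not plausibly create the contrast with parental samples processed alongside.

You can conclude that Ku86 strongly influences the outcome of end joining on this substrate. With Ku86 present, joining through the repeats is rare, and after depletion it accounts for about nine in ten amplified junctions, as expected if Ku favours classical over microhomology-mediated joining. To say that the alternative pathway also increases in absolute activity, you would need to measure junction yield relative to plasmid delivered.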